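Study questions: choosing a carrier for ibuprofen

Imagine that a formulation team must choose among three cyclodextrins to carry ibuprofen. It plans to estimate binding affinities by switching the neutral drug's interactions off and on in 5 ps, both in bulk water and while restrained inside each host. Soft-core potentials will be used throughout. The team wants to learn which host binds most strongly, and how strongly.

1. Which coupling suits bulk water?

Enveloping distribution sampling with negative s does, because linear coupling dissipates more. Keep the soft cores and use U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

2. How is it configured?

Measure the mean μ and standard deviation σ of U_B−U_A at each endpoint. Set s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) and E = (1−λ)μ_A + λμ_B, finally adding μ_B to the A-to-B estimate.

3. Does it help inside cyclodextrin?

That remains open. Compare 50–100 otherwise identical switches per direction and method. Accept it given clearly lower bootstrapped dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, and overlapping W_forward and −W_backward distributions. Otherwise, use linear switches long enough to overlap.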